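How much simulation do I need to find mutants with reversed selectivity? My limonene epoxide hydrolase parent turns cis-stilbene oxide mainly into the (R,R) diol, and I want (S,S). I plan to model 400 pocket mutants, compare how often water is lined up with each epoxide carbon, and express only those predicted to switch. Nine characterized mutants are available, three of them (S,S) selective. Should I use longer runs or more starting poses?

Counting near-attack conformations is the standard screen, but with this enzyme and substrate it names the wrong major enantiomer about half the time. Neither longer runs nor more poses fixes that, and your filter would throw away real reversals.

Try your protocol on the nine characterized mutants before letting it reject anything. Answering "(R,R)" every time already gets six right, so it has to beat that while recovering both preferences.

If it can't, measure ee directly, or use DFT on a short list. Build a cluster containing substrate, attacking water, catalytic residues and pocket lining (319–354 atoms works). Set protonation states, cap the cut bonds and freeze the boundary atoms. Optimize both transition states with B3LYP-D3(BJ)/6-31G(d,p). Add zero-point and SMD solvation corrections from that level, using dielectric constant 4, to 6-311+G(2d,2p) single-point energies. The lower transition state gives the predicted product.

Support for this is slim and comes only from highly selective enzymes, so try it on your known mutants as well. Read only the gap's sign, and don't rely on that for weakly selective mutants. Spend your budget on assays before extra sampling.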